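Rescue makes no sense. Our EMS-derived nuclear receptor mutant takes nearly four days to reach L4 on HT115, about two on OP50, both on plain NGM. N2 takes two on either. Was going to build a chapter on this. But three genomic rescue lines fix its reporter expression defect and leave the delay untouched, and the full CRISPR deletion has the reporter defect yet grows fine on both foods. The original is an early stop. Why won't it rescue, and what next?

The delay is most likely caused by a second EMS mutation. These can be nearly silent on OP50 yet severe on HT115, so they go unnoticed during maintenance. Your transgenes fix the reporter defect, so they work, and the full deletion shows that losing the receptor isn't enough to slow growth. A truncated protein with an activity of its own is possible, but unlikely with an early stop.

Cross the original to N2, single about 50 to 100 F2s on OP50, genotype the stop, and score their progeny on pure HT115 at 48 hours, with the CRISPR deletion alongside. Use L1s from bleached eggs, because even 1% OP50 can mask such a defect. Slow lines lacking the stop, and normal lines homozygous for it, settle the matter. If the two stay together, suspect a linked mutation. Correcting the stop by CRISPR in the original strain and recreating it in N2 will distinguish that from an allele-specific effect, and show whether the delay needs both mutations.

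To find the gene, pool 20 to 50 slow lines from that cross and sequence them alongside normal siblings, looking for a cluster of EMS variants fixed in the slow pool. Confirm the best candidate by rescue or an independent allele. Meanwhile, try mixed lawns and vitamin B12 supplementation for clues to the dietary difference. Try 10 µM copper chloride too, since losing the copper importer chca-1 gives this pattern, though your gene may well be another. Rescue would suggest copper deficiency without identifying the gene.

Freeze the original before any further outcrossing, and use the clean deletion for the receptor work. You may well still have your chapter, since a strong diet-dependent delay is very mappable, but it will probably be about another gene.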